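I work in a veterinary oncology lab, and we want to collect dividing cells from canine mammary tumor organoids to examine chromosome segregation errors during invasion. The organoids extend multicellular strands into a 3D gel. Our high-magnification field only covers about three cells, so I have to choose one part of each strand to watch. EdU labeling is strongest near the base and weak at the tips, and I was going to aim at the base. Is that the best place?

Choose your field from a phospho-histone H3 map of mitoses. Cells often copy DNA at the rear and advance during G2, so tips can divide most despite weak EdU labeling. At each rank, divide the G2 count (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU-positive count. A tipward rise suggests drift, particularly if older G2 cells, unlabeled after two hours of EdU, lie foremost. Two-color FUCCI can hide this by combining S and G2. Reports are mixed, so first verify divisions per cell-hour by position in a low-magnification movie.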